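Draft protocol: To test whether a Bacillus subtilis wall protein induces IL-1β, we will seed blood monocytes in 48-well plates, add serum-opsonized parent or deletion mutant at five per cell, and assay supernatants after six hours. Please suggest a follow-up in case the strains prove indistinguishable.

Comments: One manipulation may alter two traits that both raise the measurement, letting one impersonate the other. A cell-death inhibitor can enlarge fly gut stem cells, nobody knows why, and because larger cells have wavier edges, they seem misshapen.

Here, extra ingestion could impersonate normal potency and hide the protein's contribution. That is unproven for these monocytes, but equal input cannot be assumed to give equal intracellular dose.

1. Measure uptake and IL-1β for both strains with and without opsonization, which can itself reduce release.
2. Count internal bacteria at 30 minutes by staining in different colours before and after permeabilization.
3. Repeat with cytochalasin D, verifying the block for each strain, because release may not require ingestion.
4. Suggest masking only if more mutant enters and blocking lowers release, or if a deficit appears at matched loads.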